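Five minutes in cold acid can deform a mammalian cell and still fail to dislodge the bacteriophages gripping a sugar on its surface. Anyone measuring uptake then counts those stragglers as having entered. Flooding the cells with a soluble form of the sugar coaxes them off.

Biofilm researchers have stragglers too. Bacteria that merely settle in a gently flowing chamber are stained and tallied as attached growth unless a stronger flush clears them. Both measurements mistake proximity for membership.

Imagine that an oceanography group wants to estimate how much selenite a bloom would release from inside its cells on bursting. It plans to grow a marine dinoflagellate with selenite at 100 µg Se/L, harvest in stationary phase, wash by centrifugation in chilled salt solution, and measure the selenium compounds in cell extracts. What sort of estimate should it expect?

Once a cell is broken up, nothing records which side of its boundary a molecule came from, and outside material joins the inside total. Here selenite clings like the phages, while leftover medium lingers like the settled bacteria. The estimate will tend to run high, making the cell interior seem a larger selenite reservoir than it is.

Rinsing deals with the lingering medium, but plain salt solution leaves bound selenite in place. The group should add 25 mM phosphate to each of three cold centrifugal washes. This takes off more selenite, probably by competing for its footholds, and largely preserves the organic compounds. Success should be judged from the cell extracts, since a rinse can be clean while the cells are still coated. Selenite should level off over successive washes as the organic peaks stay put.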